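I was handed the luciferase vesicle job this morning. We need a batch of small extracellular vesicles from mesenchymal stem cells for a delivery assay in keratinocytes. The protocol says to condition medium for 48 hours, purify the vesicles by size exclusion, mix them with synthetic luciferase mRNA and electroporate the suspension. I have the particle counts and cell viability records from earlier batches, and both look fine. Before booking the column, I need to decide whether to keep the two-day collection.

Could two days be too long? It could if I were nanoelectroporating the cells with plasmid and relying on them to package the transcript. Vesicle mRNA can then peak near 8 hours and drop while particles keep coming, so I would measure both early.

But my pulse goes to purified vesicles. The cells never meet the pulse or the cargo, so there is no burst of cellular loading to miss. I just need enough vesicles from healthy cultures, which the records support. I will keep the 48-hour collection and book the column.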